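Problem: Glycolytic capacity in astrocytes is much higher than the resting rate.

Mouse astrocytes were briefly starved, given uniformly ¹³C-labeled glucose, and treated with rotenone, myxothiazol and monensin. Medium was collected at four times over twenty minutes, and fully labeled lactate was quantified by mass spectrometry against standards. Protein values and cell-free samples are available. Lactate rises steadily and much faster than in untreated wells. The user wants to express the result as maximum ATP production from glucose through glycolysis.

A large rise is expected. The inhibitors remove oxidative ATP supply, while monensin lets sodium into the cells and makes the sodium pump spend more ATP.

This drug combination can give inflated capacities when the rate is inferred from acidification. In that format, even cells without sugar may produce an acid signal that survives the standard corrections, and matched sugar-free wells are needed to gauge it. Here the measured quantity is labeled lactate made from the supplied glucose. Unidentified acid or an overestimated pH change cannot contribute to it, so use the normal calculation.

1. Convert peak areas to concentrations with the standards, confirming that the samples fall within the calibrated range.
2. Subtract any signal in the corresponding cell-free samples.
3. Multiply concentration by the volume in the well to obtain pmol of lactate. If the same well was sampled repeatedly, add back the lactate removed in earlier samples.
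4. Plot the cumulative amount against time and fit a slope over the linear period after the drugs took effect. Take most care here, because including a lag or a late decline will understate the maximum.
5. Count one ATP per lactate, since each glucose yields two lactate and two net ATP. This assumes that growth during the assay is negligible.
6. Divide by protein to obtain pmol ATP/min/µg.
7. Average replicate wells within each independent culture, and then summarize across cultures. Process the untreated wells in the same way to obtain their lactate-linked rate.

Report the treated value as glycolytic capacity under these assay conditions, and state that it was obtained from labeled lactate release. There is no acid background to deduct, and the result needs no additional sugar-free run.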